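A hasty reader would clear a cat of human-infective Giardia once two PCR assays found only the feline type. Yet both can overlook a second type, probably because they preferentially amplify the same part of a mixture. An assay with different coverage is needed.

Likewise, several fluorescent cargoes released from the same tether cannot prove that starved cells export all proteins slowly. Starvation might be slowing the release itself, which would delay them all. A native cargo needing no trigger avoids that step.

In each case, a single fault could fool every confirmation.

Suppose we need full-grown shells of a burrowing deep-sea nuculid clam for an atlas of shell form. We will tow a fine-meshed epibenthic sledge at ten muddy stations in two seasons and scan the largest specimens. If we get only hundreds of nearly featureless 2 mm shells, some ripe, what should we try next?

All those tows would depend on one means of capture, so they would match even if it left out part of the population.

| Role | Parasite | Cell | Clam |
|---|---|---|---|
| Agreeing tests | Two assays | Several cargoes | Repeated tows |
| Possible weakness | Amplification | Release | Surface skimming |
| Independent test | Complementary assay | Native cargo | Deep, bulky sample |

The atlas could end up showing a young shell as the final form. In thyasirid clams, larger individuals can escape such gear, possibly through burial, rarity or patchiness. For nuculids this is a suspicion to test, and the species may really be minute.

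Neither numbers nor ripe gonads establish full-grown size or shape, so turn next to trawls that brought up abundant sediment, including old collections. Inspect large shells labelled as other species, and link them by larval shell or DNA. Then plot proportions against length. The same ceiling in deep, large-volume samples would support small size. Without those samples, caption the scans "largest examined; full-grown size and form unconfirmed".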